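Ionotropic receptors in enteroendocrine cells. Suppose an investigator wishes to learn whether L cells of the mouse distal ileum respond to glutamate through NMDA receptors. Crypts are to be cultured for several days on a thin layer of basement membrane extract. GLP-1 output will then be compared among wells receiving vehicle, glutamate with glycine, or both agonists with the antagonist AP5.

The conventional design removes extracellular Mg²⁺, which blocks the NMDA channel at rest. In this preparation it may also remove the cells, for established adherent crypts can detach rapidly in Mg²⁺-free buffer. Failure of Mg²⁺-dependent integrin binding is the probable reason, although cold handling or pH drift could be responsible.

A retention test therefore comes first. Spare wells undergo the complete assay in either 0 or 1.2 mM MgCl₂ under otherwise identical conditions, while controls remain in warm medium. The same fields are counted before and afterwards. Good retention in both buffers permits omission, once viability and secretion are confirmed. Excess loss in both calls for better handling and a repeat.

Loss confined to zero means that Mg²⁺ should stay. The investigator then tries 1.2, 0.6, 0.3 and 0.1 mM, accepting that residual block makes negative results inconclusive. Work requiring primary tissue should use the lowest level compatible with attachment, viability and basal secretion. Work requiring complete omission should move to GLUTag cells, which tolerate it.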